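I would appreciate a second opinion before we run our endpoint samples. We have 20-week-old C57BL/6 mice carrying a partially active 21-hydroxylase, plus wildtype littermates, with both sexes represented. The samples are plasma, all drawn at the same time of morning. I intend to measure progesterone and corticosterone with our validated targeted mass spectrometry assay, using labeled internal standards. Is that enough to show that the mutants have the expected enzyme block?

Yes, those two analytes suit your question. Adult mouse adrenals have no CYP17A1, so progesterone is the substrate that collects behind the block, and corticosterone is the main glucocorticoid downstream.

Analyte selection gets harder when the specimen is mouse urine. Progesterone is heavily hydroxylated on its way to excretion, and the useful marker becomes a tetrahydroprogesterone with three added hydroxyls, which reasoning from human metabolites fails to predict. You have plasma and are measuring the circulating hormones themselves, so you can proceed as planned.

1. Extend the calibration range, or validate a dilution, to cover progesterone a few tens of times above wildtype levels.
2. Randomize genotypes across the run, and include blanks and quality controls.
3. Compare mutants with littermates of the same sex, taking progesterone as the primary outcome.
4. Report corticosterone and the progesterone-to-corticosterone ratio alongside it. Expect the fall in product to be much smaller than the rise in substrate.

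When interpreting the scatter, remember that handling stress raises corticosterone and that progesterone varies with the estrous cycle.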